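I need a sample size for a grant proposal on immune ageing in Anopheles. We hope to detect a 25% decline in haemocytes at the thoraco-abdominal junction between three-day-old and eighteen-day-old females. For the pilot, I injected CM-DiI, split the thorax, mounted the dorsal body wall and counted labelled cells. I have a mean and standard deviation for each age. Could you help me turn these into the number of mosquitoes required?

First repeat the pilot in uncut mosquitoes, counting through the dorsal cuticle. Splitting the thorax lets damaged flight muscle take up CM-DiI, and its glow conceals haemocytes at the junction. Your present means are probably low, and your standard deviations partly reflect dissection damage. Do not rely on fixing or washing to prevent this.

1. Deliver about 75 µM CM-DiI plus 0.75 mM Hoechst 33342 in PBS through a small puncture away from the junction. Hold the females alive at 27°C for 20 minutes.
2. Chill them and secure them back upwards, with wings spread and no pressure on the thorax.
3. Count promptly between fixed landmarks, confirming nuclei where possible.
4. Check visibility at both ages. Deep cells can still be missed, and differences in pigmentation or autofluorescence could imitate a decline.

For 80% power at a two-sided 5% level, you need roughly n = 16s²/d² females per age. Here s is the new pooled standard deviation, and d is a quarter of the new mean for young females. Keep the same preparation for the main experiment.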